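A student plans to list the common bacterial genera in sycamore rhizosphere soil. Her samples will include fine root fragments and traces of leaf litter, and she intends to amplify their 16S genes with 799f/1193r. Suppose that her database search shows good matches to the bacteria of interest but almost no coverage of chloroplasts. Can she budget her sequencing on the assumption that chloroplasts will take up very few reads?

The gap here is in chloroplasts, which 799f was designed to exclude. Its mismatches to their 16S genes include positions at the 3′ end, where they impair extension and remove nearly all chloroplast reads.

A coverage gap deserves more suspicion when it is used to forecast a bacterial group's share of a mixture. Coverage tallies database entries that pass a cutoff, while read share reflects amplification relative to everything else present. In forest soil annealed at 53°C, for example, 967f/1391r gives Bacteroidetes a larger share than qPCR does, despite poor predicted coverage. Questions about such shares call for both plain and weighted mismatch scores, followed by group-specific qPCR on the sequenced extracts.

The student is asking only whether a deliberate exclusion will operate, and for that the prediction points the right way. A chloroplast qPCR assay would add nothing to her decision. She should use 799f/1193r, budget for very few chloroplast reads, and filter out any remaining organelle sequences, including mitochondrial ones, during routine processing.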